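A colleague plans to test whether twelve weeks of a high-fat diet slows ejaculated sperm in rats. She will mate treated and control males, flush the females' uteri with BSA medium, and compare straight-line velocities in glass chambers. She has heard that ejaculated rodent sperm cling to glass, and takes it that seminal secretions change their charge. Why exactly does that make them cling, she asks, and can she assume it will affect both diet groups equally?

Most fresh mouse sperm recovered from the uterus attach to glass by their heads even in BSA, whereas few from the epididymis do. Rats may do likewise, but she will have to see that in her own samples.

Her charge explanation is a reasonable hypothesis and no more. Accessory gland secretions might coat the cells, or the culprit might be uterine fluid that comes along in the flush. Neither idea gives her grounds to expect equal sticking in the two groups.

Her conclusion depends on this. Attached cells contribute almost no forward progress, so the measured mean is roughly the free-swimming mean multiplied by the fraction unattached. Should the diet alter stickiness, she could report slower sperm when swimming was unchanged. Rejecting attached cells would compare two differently selected subsets.

I recommend the following.

1. Coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry them overnight.
2. Build coated and plain chambers of equal depth. About 20 µm allows tracking in mice, and she should make sure the larger rat sperm have room to beat.
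3. Split a fresh uterine sample between the two in her usual medium, preferably doing so for each diet. Epididymal samples could pass this test while telling her nothing about ejaculates.
4. Count cells with fixed heads and beating tails among about 200 motile sperm on each surface. These counts will show whether rats have the problem and how far agarose relieves it.
5. Confirm that beating is just as vigorous on the coating.
6. Use one surface and depth for all males, and present each male's attached fraction with his velocity.

She should run this pilot before the diet period ends, starting with coated glass, and make the diet comparison on a surface that holds few fresh sperm from either group.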